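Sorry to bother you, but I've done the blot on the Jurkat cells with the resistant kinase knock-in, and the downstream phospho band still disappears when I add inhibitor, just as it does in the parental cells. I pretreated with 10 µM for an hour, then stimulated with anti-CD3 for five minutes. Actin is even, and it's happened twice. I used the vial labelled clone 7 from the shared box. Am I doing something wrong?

Your technique sounds fine. My best bet is the dose, but there are three possibilities:

1. At 10 µM, the inhibitor may overwhelm the resistance or hit another pathway kinase, such as LCK. Titrate both lines from 10 nM to 10 µM, including stimulated and unstimulated DMSO controls, then use the lowest dose that clears the parental band.
2. The vial may be mislabelled, mixed or heterozygous. Sequence across the edit now, and thaw a validated stock if it's wrong.
3. The mutation may not protect against this compound, or the edited allele may be inactive. If the genotype is right but the titrations overlap, try another clone, then another inhibitor or mutation.

If possible, also probe a direct substrate of your kinase, which can reveal resistance masked further downstream. If its phosphorylation is below parental even without drug, the cells might be relying on a backup kinase that your inhibitor also hits, so try an inhibitor that spares the likely backup.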